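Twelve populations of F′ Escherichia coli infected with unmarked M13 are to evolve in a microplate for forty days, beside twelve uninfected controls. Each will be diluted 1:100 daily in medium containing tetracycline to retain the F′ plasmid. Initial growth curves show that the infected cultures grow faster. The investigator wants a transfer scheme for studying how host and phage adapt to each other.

Start with how infected cells arise. M13 does not integrate, so daughters inherit it through free genome copies. Copy number and phage output fall as infection becomes established, and some daughters receive no phage. Tetracycline spares them because they still carry F′.

In a simple model without reinfection, let infected cells multiply w times as much as uninfected cells per generation, and let a fraction s of their daughters lack phage. The infected fraction p becomes

p′ = pw(1 − s)/(pw + 1 − p).

This falls toward zero whenever w(1 − s) < 1, even if infection speeds growth. Plain dilution can indeed leave most populations without phage within weeks. Fresh susceptible cells probably counter this by starting productive new infections, although the mechanism is unsettled and host resistance may contribute to loss.

Adding A ancestral cells to E transferred cells gives an added fraction f = A/(A + E), where each count is volume times density. Thus A = Ef/(1 − f), or E/99 for 1%. That fraction can maintain phage while replacing few evolving hosts. The model does not supply this value, and the minimum is unknown.

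1. For every transfer, grow uninfected ancestor overnight from frozen stock in the same medium.
2. Dilute it 1:100, adjusting if its density differs from that of the evolving cultures.
3. Combine 196 µl of medium, 2 µl of previous whole culture and 2 µl of diluted ancestor. Supplement controls too, since this introduces gene flow.
4. Every five passages and at the end, spot 2 µl of cell-free filtrate from every population, including controls, on 0.7% agar seeded with ancestor. Growth cannot substitute for this test, because it can stay fast after the phage disappears.
5. Read positive spots as production, which does not measure p. Check negatives by PCR for persisting phage genes.
6. Assay evolved phage on the ancestor, which it may harm.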